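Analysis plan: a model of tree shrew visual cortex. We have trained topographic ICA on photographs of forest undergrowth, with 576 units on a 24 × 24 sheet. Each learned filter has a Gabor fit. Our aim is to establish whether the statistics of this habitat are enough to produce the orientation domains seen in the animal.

Cortex maps visual space smoothly, so its domains should also appear among receptive-field positions. Topographic ICA is only locally retinotopic, so its sheet can show domains that visual space lacks. We will therefore plot each well-fitted unit at its Gabor center, colored by orientation, without smoothing.

For each of five orientation classes, we will bin the centers into B equal cells, about one per class member, and calculate D = Σ p log(pB) from the cell fractions p. We will claim domains only if D is unusually high against both uniform random positions and orientations shuffled among the centers.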